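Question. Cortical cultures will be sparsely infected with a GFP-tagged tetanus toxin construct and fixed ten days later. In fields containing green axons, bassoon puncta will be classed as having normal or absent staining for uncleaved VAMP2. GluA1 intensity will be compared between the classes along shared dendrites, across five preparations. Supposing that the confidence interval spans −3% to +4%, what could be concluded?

Model answer. A null between neighbours raises the question of how they were sorted. Rules that demand a feature which some true cases lack will misclassify those cases, as when drug modellers insist on a familiar binding pose and lose a useful receptor model. With this toxin, sorting by GFP can count dark terminals that have lost VAMP2 as active, diluting a real difference.

That error needs the reporter to assign the groups. Here GFP merely locates the fields, and the toxin's substrate decides each terminal's class. A dark terminal without VAMP2 therefore lands where it belongs.

The comparison can be read as usual. Under these conditions, losing VAMP2 changes mean GluA1 intensity by no more than a few percent relative to intact neighbours.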